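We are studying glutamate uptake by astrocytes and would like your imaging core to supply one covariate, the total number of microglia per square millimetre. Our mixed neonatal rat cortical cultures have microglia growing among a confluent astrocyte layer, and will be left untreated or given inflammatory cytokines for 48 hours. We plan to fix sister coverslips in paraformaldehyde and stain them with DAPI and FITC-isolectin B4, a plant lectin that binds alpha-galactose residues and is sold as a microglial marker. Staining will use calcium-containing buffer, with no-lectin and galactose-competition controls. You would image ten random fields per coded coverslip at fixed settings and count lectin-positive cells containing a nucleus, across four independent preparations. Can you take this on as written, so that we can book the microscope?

Let's see what has to be true for this count to mean total microglia. Coded coverslips, random fields and four preparations deal well with observer bias and sampling. Calcium supports the lectin's binding, and your controls cover autofluorescence and binding unrelated to sugar. What remains is the assumption that a microglial cell is equally likely to be detected with and without cytokines.

Suppose it isn't. The lectin reports a surface sugar, and my background understanding is that isolectin B4 labels rat microglia broadly, but generally stains activated, rounded cells more strongly than ramified ones. In an untreated culture, a thin, dim cell tucked among or beneath astrocytes could be missed, especially with so many other nuclei around it. After cytokines, the same cell could become compact and bright enough to count. You would see more microglia without a single cell having been added. Fixed settings would preserve that bias, and galactose would abolish staining in both groups, so every control would pass.

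Could other cells be counted instead? Endothelial cells bind this lectin too, but they are usually scarce in these cultures and tend to form recognisable patches, so that worries me less. Debris is largely handled by requiring a nucleus.

Does brightness really matter, though, when we are only counting? It doesn't if the dimmest microglia still stand clear of background, and I think that is somewhat more likely than not. But nothing here establishes it, and the error would follow your treatment. Adjusting glutamate uptake for such a covariate could then remove part of a real cytokine effect and attribute it to microglial number.

That makes a small comparison worthwhile. In the first preparation, add an Iba1 antibody in a far-red channel to untreated and treated coverslips, and we will score what fraction of Iba1-positive cells the lectin finds. Iba1 also brightens with activation, but it usually outlines resting cells well and does not depend on that sugar.

So book the microscope, with that co-stain included. If agreement is high in both conditions, we continue as written, and otherwise we count by Iba1.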